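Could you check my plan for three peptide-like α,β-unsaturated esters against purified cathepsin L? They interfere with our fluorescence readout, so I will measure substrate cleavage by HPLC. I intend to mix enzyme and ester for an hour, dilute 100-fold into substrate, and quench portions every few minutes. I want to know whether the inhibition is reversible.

Product peaks grow when dilution frees the enzyme, and how much comes free can depend on contact time. Some such esters inhibit within 30 minutes and allow recovery after 1 hour, yet almost none after 12.

Dilute at both times, dividing each final rate by that of an equally old vehicle control. If recovery stays substantial and stable, report reversibility over that period. If it falls, as it can even with reversible inhibitors, try prolonged dialysis and mass spectrometry. Should activity return, conclude reversible. Should it stay absent and an adduct persist, conclude irreversible.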